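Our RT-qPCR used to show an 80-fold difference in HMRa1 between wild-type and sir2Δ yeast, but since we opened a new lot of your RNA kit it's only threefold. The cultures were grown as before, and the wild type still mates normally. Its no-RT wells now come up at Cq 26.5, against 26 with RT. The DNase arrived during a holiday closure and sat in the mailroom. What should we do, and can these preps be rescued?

The likeliest cause is genomic DNA left by DNase that lost activity in the mailroom. A gap of only 0.5 cycles means that roughly 70% of your wild-type signal is DNA. Both strains carry HMRa1, so this background inflates the tiny wild-type value and compresses the ratio. Normal mating also suggests that silencing is intact, although it only tests HMR if your strain is MATα.

The preps can very probably be rescued. Treat a few micrograms of each with fresh DNase, following its instructions, typically for 20 to 30 minutes at 37°C. Remove the enzyme by column cleanup or an inactivation reagent, since heating RNA with magnesium damages it. Check integrity, requantify and make new cDNA, treating both strains identically. Don't reuse the old cDNA or subtract the no-RT signal, because the difference is too small to be reliable.

To confirm the cause, split one wild-type prep between the suspect DNase, fresh DNase and no enzyme, then run no-RT qPCR alongside water controls. If only the fresh enzyme pushes the Cq much later, you have your answer. If both work in solution, suspect the on-column digestion, if you use one, or an overloaded column. If the water also comes up near 26, you have reagent or amplicon contamination, so replace the water, primers and master mix.

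Aim for no-RT wells that are negative or at least five cycles later than the matching RT wells. Expect the wild-type RT Cq to rise too, as the DNA disappears. If it becomes undetectable, report the fold difference as a lower bound. Should DNA persist, repeat the digestion or extract again from fewer cells. Because a1 has introns, a primer spanning an exon junction is also a useful safeguard.

Please stop using that DNase, and send technical support the lot number, delivery details and these Cq values to request a replacement.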